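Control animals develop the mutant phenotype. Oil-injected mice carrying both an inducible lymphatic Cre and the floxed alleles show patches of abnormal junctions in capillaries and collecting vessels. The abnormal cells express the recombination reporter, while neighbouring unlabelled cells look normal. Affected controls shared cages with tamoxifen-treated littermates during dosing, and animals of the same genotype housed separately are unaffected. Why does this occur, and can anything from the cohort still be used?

The controls almost certainly received tamoxifen from their cagemates. The drug and its active metabolites spread through leaked oil, grooming, bedding and eaten faeces, and a small dose gives mosaic recombination. Unaffected, separately housed animals argue against spontaneous Cre leakiness, and counting their reporter-positive cells will give the true background.

The exposed mice cannot serve as negative controls, but much of the cohort is usable. Treated mutants can be compared with the separately housed animals, if age and processing match, and with any Cre-negative littermates. Exclude all co-housed, oil-injected Cre carriers from the control group, including those that look normal, and report why.

They also make a useful mosaic experiment. Abnormal labelled cells beside normal unlabelled ones suggest that the gene acts cell-autonomously. Score junctions with the reporter channel hidden, then compare labelled and unlabelled cells within each vessel type, treating the mouse as the replicate. Confirm protein loss where possible, because reporter and target can recombine independently at low doses.

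In future, house oil and tamoxifen groups separately from the first injection, ideally until harvest, with separate syringes and the oil group handled first. Tamoxifen-treated Cre-negative littermates are the simplest routine control and can share cages with mutants. Include a treated Cre-only group once to check for Cre toxicity.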